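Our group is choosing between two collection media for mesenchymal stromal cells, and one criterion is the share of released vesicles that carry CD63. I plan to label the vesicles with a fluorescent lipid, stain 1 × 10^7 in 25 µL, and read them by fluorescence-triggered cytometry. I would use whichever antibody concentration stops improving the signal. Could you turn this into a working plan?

The cytometer registers a vesicle by its lipid label and calls it positive only if enough antibody has bound. Anything that reduces binding can therefore lower the percentage. Staining volume does this for certain melanoma vesicles: with at least one anti-CD63 at 10 µg/mL, your input scores about four times lower in 25 µL than in 100 µL. The signal also stops improving at that low value, with no significant rise at 20 µg/mL, so your selection rule would accept it.

Stromal vesicles may or may not share the problem, so find out first. From each medium, divide one preparation into aliquots of 1 × 10^7 labelled vesicles, using the cytometer's count. Stain three in 25 µL and three in 100 µL, all at 10 µg/mL, for 45 minutes at room temperature while still unfixed. Give each volume its isotype control, and keep washes and acquisition dilution identical.

Should both preparations be indifferent to volume, keep your economical stain. Should either score higher in 100 µL, judge both media at 100 µL.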